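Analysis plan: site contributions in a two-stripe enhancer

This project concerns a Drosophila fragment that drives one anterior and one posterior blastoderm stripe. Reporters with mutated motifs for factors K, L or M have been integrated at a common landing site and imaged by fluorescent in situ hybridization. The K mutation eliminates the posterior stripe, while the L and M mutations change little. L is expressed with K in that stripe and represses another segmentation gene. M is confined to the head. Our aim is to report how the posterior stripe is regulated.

We will build a combined K and L site mutant and test it for restored expression before assigning either role. The existing lines cannot show whether K activates or prevents L from repressing. Both explanations predict a blank K mutant and allow a nearly normal L mutant. Depleting K would be equally ambiguous. L is the chosen partner because it shares K's cells and represses elsewhere.

**Measurement.** Wild type, both singles and the double will be stained together. Each stripe will be scored separately against a co-stained reference. We will avoid scaling to embryo maxima, which conceals overall changes.

**Primary analysis.** We will calculate two contrasts:

D1 = L mutant − wild type

D2 = double mutant − K mutant

- A clearly positive D2 with a negligible or slightly negative D1 will indicate counter-repression. We will diagram L inhibiting the enhancer and K inhibiting that repression, without excluding additional activation by K.
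- Positive values of both will indicate an ordinary repressor opposing an activator.
- Absence of rescue will leave K a plausible activator that could still be countering an untested repressor.
- If the double cannot be obtained, both roles will be reported as unresolved.

**Directness.** L will be misexpressed ventrally with each of the four reporters. For every embryo, we will subtract the normalized stripe peak in unexposed cells from that in exposed cells. A rank-sum test will compare these differences with those of controls lacking misexpression, with about 20 embryos per group. Counter-repression predicts repression that emerges in the K mutant and is lost in the double. Responses persisting without L sites will be considered probably indirect.

**Checks and limits.** All edits will be compared with predicted and footprinted sites, since a broadened rescue may reflect damage to another repressor's site. Small decreases will carry little weight because they can vary between fragments. Precedent for counter-repression is narrow, and these reporters will not reveal a mechanism. Conclusions will refer to the mutated sequences pending independent identification of the proteins.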